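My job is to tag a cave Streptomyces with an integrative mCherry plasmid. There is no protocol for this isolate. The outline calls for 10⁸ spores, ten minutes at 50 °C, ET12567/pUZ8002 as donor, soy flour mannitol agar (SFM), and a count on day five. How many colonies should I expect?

Any number I quote would come from other strains, and yields under a borrowed method needn't carry over, even roughly. An ordinary background choice can turn out to be decisive.

For me, that could be the agar. Some isolate like mine can grow happily on SFM and produce no exconjugants, for reasons unknown. So my honest forecast runs from zero to hundreds, and a zero would tempt me to call the strain intractable.

I'll therefore pour casein starch agar beside SFM from the start, both with 10 mM MgCl₂. It can succeed where SFM fails, though the evidence is too thin to promise that. I'll also try methylating S17-1 on each, as it can raise yields more than tenfold. The count moves to day ten or later. Shiny, bald colonies may be genuine, so I'll restreak them on selective agar without added magnesium or calcium and test for integration by PCR.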